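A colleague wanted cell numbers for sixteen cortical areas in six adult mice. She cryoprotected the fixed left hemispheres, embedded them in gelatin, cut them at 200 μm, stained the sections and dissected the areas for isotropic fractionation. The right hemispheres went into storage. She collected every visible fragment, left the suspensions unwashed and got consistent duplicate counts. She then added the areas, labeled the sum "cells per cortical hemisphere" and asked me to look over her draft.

Her sums could be about 25-30% too low, and she should count the stored hemispheres before reporting them. Cortex that has been sectioned and divided into many pieces can yield far fewer nuclei than cortex homogenized whole. Nuclei struck by the blade account for only a few percent. Small losses during cutting, trimming and transfer probably add up, although their separate shares are unknown.

Her precautions do not rule this out. The loss need not be visible, it occurs without washes, and duplicates show only that a suspension was sampled consistently.

I recommended the following steps.

1. Leave each right hemisphere unsectioned and remove its cortex whole. Use the same outer borders and white matter rule as on the left, because any mismatch will be read as a difference in recovery.
2. Homogenize that cortex and count its nuclei in a known volume.
3. Confirm that the left pieces were pooled by area, homogenized in a known volume, such as 500 μl with DAPI, and sampled directly from the homogenizer.
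4. Calculate F = intact total / sum of the sixteen areas for each mouse.
5. Multiply every area by that mouse's F, and only then average across mice. Show the raw counts and factors as well.
6. Check that the six factors are similar, and compare the intact totals with independent counts of cortex defined the same way.

She should not offer agreement between corrected sums and intact totals as validation, because the formula forces it. She should also state that the correction assumes symmetric hemispheres and equal proportional loss across areas and cell types. It leaves each area's percentage unchanged and cannot repair selective loss.

If the stored tissue proves unusable, she can multiply by about 1.4 and label the results as estimates using a borrowed factor. That value has limited support, so she should allow at least 1.25-1.6 until she can process a few paired hemispheres.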